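Light falls on a frog egg cell making an algal ion pump, and the electrodes register nothing. The pump itself may be sound. A fluorescent protein on its C terminus can eliminate the current, possibly by obstruction or poor surface delivery, and substituting a tiny tag need not restore it.

Smallness, then, does not make an attachment harmless when the end of a protein matters. Consider a biochemical case.

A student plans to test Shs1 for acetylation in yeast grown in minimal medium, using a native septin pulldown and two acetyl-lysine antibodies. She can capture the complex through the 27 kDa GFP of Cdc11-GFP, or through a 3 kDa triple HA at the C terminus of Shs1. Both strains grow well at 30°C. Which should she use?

The epitope looks gentler, but like the pump's short tag, it sits on the protein being judged. A blank band would be her silent recording. GFP at this end of Shs1 greatly diminishes detectable acetylation, and triple HA apparently nearly abolishes it, although lower recovery has not been excluded.

She should choose Cdc11-GFP, which delivers Shs1 with its natural end. She should wash with 300 mM sodium acetate and 0.5% NP-40, then share the eluate between a silver stain and both blots, on 7.5% gels that distinguish Shs1 from Cdc3. The band to score is untagged Shs1, which should be missing from an shs1 deletion control.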